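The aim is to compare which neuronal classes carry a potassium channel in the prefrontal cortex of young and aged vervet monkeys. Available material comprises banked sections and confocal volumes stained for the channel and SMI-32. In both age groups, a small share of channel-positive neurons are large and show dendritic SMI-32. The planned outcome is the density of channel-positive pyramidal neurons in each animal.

Cell identity will be established before ages are compared. In macaques, SMI-32 can label large multipolar cells thought to be interneurons, so counting overlap could yield a pyramidal density for a channel that pyramidal cells lack. The supporting observations are limited, and their relevance to vervets will be checked as follows.

1. Every candidate will initially be logged as being of undetermined type, with no "putative pyramidal" category.
2. An observer will reconstruct its soma and proximal dendrites. Only a pyramidal body bearing one dominant, pia-directed dendrite will pass. Cells with similarly sized spokes will be scored multipolar, and unattached segments will receive no class.
3. Banked sections from the same region in both groups will be costained for the channel and CaMKIIα, where true pyramidal expression should recur. Channel staining will be kept identical, since a weaker signal could hide overlap.

Pyramidal density will be calculated only where both criteria are met. A multipolar population lacking CaMKIIα overlap will be tabulated separately as probable interneurons. Where the criteria disagree, identity will be left open.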